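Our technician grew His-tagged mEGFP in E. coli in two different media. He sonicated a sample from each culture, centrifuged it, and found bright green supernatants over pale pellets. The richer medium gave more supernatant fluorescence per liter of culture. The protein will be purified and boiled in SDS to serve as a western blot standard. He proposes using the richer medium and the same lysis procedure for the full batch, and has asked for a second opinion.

Go ahead with the richer medium, and keep the sonicator.

There is a situation in which a bright supernatant after sonication deserves suspicion. Fluorescent proteins can aggregate without losing their color, and sonication can carry that material into the supernatant, probably by breaking it into very small particles. Someone ranking fusion tags could then mistake a poorly soluble variant for a good one. For that question, the better measure is the share of fluorescence extracted by a mild detergent such as B-PER, with no sonication.

His protein is going to be boiled in SDS. He needs to recover enough of it, and he is drawing no conclusion about its solubility. Sonication suits that aim, so he can proceed as follows.

1. Confirm that the two fluorescence readings were in the linear range, corrected for background and scaled to the same culture volume.
2. Grow the full batch in the richer medium, harvest it, and resuspend the cells in cold nickel-column binding buffer.
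3. Sonicate on ice in short pulses, with pauses to prevent heating and with the tip submerged to avoid foam.
4. Centrifuge at about 20,000 × g for 20 minutes in the cold, and collect the supernatant. If the pellet is still strongly green, resuspend it and repeat the lysis.
5. Load the supernatant onto nickel resin, wash, and elute with imidazole.
6. Check purity by SDS-PAGE, and measure the concentration with an assay compatible with the buffer.
7. Boil in SDS sample buffer and freeze in aliquots.

He should record the outcome as milligrams recovered per liter. If he later wants to compare the solubility of tags, he should know that the preference for detergent comes from practical experience and that other labs have had mixed outcomes. He could test it then by treating halves of the same cultures each way. This batch needs no extra experiment.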